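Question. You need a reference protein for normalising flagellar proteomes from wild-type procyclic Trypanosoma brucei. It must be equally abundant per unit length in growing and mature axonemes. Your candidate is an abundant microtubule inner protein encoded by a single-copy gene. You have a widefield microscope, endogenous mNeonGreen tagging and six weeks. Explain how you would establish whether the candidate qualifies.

Model answer. Slow fluorophore maturation could make young flagella look dim, but mNeonGreen matures quickly.

The harder problem is that an engineered molecule would be vouching for an unmodified one. Attaching a label can remove controls over when a protein arrives without changing its destination.

Here, standard C-terminal tagging would replace the 3′ untranslated region (UTR) and might disrupt interactions that postpone incorporation. A late protein could then pass the test, and skew normalisation between wild-type samples with different proportions of growing flagella.

C-terminal tags can indeed erase old-flagellum enrichment in T. brucei while preserving axonemal localisation, though how often and why are unknown. I would make separate N- and C-terminal lines, retaining the native 3′ UTR in the former. In cells with two kinetoplasts and one nucleus, I would divide the background-subtracted intensity per unit length of the new, posterior flagellum by that of the old. Ratios near one throughout growth in both lines would support the candidate. Equality in the C-terminal line alone characterises only that fusion, and any disagreement should be settled by antibody staining of wild-type cells.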